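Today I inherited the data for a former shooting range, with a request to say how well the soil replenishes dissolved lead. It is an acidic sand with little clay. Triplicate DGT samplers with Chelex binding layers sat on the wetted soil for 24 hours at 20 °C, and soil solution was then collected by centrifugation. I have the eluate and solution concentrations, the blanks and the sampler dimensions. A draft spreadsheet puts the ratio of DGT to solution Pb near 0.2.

I should calculate the ratio in the standard way and, if the spreadsheet holds up, report limited resupply.

An acidic sand would worry me if the binding layer were TK100. That resin trades protons for cations and can apparently release sorbed Pb, making replenishment look several times stronger, particularly where there is little buffering. These layers were Chelex, which is the resin I would have chosen for the question. I can treat the samplers as simple sinks for metal.

First, I'll check that the blanks are small relative to the samples and that all the Pb readings are above the quantification limit.

Second, I'll convert each eluate concentration ce into bound mass with M = ce(Vlayer + Veluate)/fe. The volumes are those of the binding layer and the eluate, and fe is the Pb recovery for Chelex under the elution procedure used. Then I'll subtract the blank mass.

Third, I'll work out cDGT = MΔg/(DAt). Here Δg is the diffusion layer thickness in centimetres, D is the Pb diffusion coefficient at 20 °C in square centimetres per second, A is the window area in square centimetres, and t is 86,400 seconds. With M in nanograms, the answer comes out in nanograms per millilitre, which equals micrograms per litre.

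Fourth, I'll take R = cDGT/csolution for each replicate, with both concentrations in the same units, and give the mean and spread.

Finally, I'll read R at face value. A result close to 1 would mean that the solids nearly keep pace with uptake. A result around 0.2 means that dissolved Pb becomes depleted beside the window and the solids replace it only partly.

My report will state the resin, temperature and deployment time alongside R. The measurements already in hand answer the question, so I don't need a second deployment or any adjustment for proton release.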